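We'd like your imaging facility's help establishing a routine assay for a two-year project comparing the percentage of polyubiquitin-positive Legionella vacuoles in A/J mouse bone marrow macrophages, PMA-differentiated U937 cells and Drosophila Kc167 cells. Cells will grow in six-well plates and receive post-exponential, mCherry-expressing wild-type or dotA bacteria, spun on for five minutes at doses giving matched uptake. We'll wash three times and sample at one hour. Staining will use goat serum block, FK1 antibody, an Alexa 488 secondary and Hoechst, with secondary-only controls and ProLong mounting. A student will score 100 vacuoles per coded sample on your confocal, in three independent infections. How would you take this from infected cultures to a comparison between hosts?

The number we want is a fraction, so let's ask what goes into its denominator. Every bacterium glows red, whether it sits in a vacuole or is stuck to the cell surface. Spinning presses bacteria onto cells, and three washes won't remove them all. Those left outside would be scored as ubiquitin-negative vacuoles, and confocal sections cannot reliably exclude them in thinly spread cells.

Labeling external bacteria before permeabilization takes care of that. Now for the numerator: could a coated vacuole be counted as negative? We recognize it by contrast, and FK1 stains the cell's own polyubiquitinated proteins as well as the coat. If one host has bright cytosol, its rings could disappear and we would mistake poor visibility for poor recruitment. Omitting the primary antibody removes that very background, so our secondary-only control can't warn us. Labs disagree about whether this happens in U937 cells, and Kc167 remains an open question, so we should look for ourselves.

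We start with intact cells on coated coverslips, exclude external bacteria, and inspect the cytosol and rims in every host at matched, unsaturated settings. If wild type stands clearly apart from dotA throughout, we score as planned. If the cytosol drowns the rings, we report that host as unassessable in intact cells and make the comparison on vacuoles gently isolated from all three hosts before staining.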